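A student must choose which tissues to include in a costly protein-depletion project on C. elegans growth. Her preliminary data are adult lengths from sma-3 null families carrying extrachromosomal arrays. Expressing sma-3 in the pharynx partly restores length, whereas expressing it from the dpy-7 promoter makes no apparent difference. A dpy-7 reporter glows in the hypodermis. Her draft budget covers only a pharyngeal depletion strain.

**1. Does the glowing reporter justify leaving out the hypodermis?**

No. It establishes where the promoter is active, without showing that it delivers a Smad adequately. Both dpy-7 and rol-6 are collagen promoters that can function in that tissue and still produce no length rescue by themselves.

**2. What should she do before ordering strains?**

She should express the same cassette from elt-3, and also compare pharyngeal drivers with and without her dpy-7 construct. She needs several lines of each, founded from fluorescent larvae, plus a native-promoter control. At 20°C, she should measure at 96 hours after egg laying and again near 120 hours, when slower siblings are also laying. Each line's percentage gain is 100 × (array-bearing mean / array-free mean − 1).

**3. What would change her budget?**

Either partial rescue from elt-3 or extra gain in the combination would justify hypodermal depletion, which can then test whether the protein is normally required there. Evidence on promoter choice is mixed, especially for dpy-7, so her own comparison should decide.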